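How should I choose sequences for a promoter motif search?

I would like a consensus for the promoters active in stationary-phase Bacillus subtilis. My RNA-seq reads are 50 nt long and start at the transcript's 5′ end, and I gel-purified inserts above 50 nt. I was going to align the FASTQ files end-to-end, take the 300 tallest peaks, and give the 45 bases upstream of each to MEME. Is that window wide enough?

The window is reasonable, but your peak list could be biased. Search the raw reads for 3′ adapter first. Even after gel purification, it can occupy part of every second read, and your alignment would discard most of those. If it is common, trim it without touching the 5′ ends, realign, and match leftovers using successively shorter exact prefixes, down to about 15 nt. Then rank peaks and run MEME separately for full-length reads and adapter-confirmed short inserts. They can come from different promoters, which one pooled consensus would blur.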